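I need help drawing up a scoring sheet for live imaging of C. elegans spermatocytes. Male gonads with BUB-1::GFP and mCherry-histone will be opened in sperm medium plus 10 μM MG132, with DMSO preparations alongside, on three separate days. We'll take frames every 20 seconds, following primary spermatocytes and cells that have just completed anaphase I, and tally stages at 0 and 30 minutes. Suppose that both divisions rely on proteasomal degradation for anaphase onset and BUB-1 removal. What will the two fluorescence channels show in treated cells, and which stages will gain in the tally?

Let's imagine we reach the wrong answer even though the DMSO cells divide perfectly. What could those controls have missed? One possibility is the delay before MG132 acts. A cell already committed to anaphase could divide in the drug, and we might call that division proteasome-independent. To mislead us generally, inhibition would have to take longer than the passage from anaphase I to anaphase II, roughly ten minutes or more. With opened gonads and a permeable inhibitor, we expect action within minutes, so a few early escapes are likelier than wholesale escape. Recording time since dissection will expose them.

DMSO also cannot tell us whether MG132 is acting on calpains or cathepsins. Those effects would have to stop cells before metaphase, or let them bypass a degradation step we are assuming is essential. Neither is likely at 10 μM over half an hour, when the proteasome is already a sufficient explanation for arrest.

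On our sheet, each cell gets a row for day, treatment, time since dissection, starting stage, chromosome alignment, anaphase onset time, chromosomal BUB-1 intensity and final stage. We separate the divisions by cell size and tracked history, since secondary spermatocytes can remain connected and two neighbouring metaphase II plates could resemble anaphase I in one frame.

In treated cells, we expect mCherry-histone to show compact, aligned chromosomes that fail to separate, with BUB-1::GFP persisting around them. Primary spermatocytes will hold at metaphase I. Cells that have just finished anaphase I will recruit BUB-1 for the second division and hold at metaphase II. Both metaphase categories should therefore gain by 30 minutes, while anaphases dwindle and few new spermatids appear. DMSO cells should lose chromosomal BUB-1 during anaphase and go on to bud spermatids.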